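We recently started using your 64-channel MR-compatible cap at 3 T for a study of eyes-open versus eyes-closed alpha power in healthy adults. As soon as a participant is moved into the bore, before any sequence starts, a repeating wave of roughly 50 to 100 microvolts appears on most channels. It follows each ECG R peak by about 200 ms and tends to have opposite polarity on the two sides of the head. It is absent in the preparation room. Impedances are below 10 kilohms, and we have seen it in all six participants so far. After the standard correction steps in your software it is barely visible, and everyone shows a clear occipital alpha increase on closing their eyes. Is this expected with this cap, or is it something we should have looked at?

Yes, this is expected, and nothing you describe suggests a fault with the cap or your preparation. It is the pulse artefact, also called the ballistocardiogram. Each heartbeat causes slight head rotation, scalp pulsation and blood flow, which generate voltages in the scanner's static field. That field is always on, so the wave appears before any sequence starts. The amplitude, 200 ms delay and reversed polarity across the head are all typical at 3 T.

A barely visible residual and clear occipital alpha reactivity suggest that the correction is working, so keep your six datasets and carry on with the same settings.

Because small residuals can extend into the alpha band, it is worth comparing heart rate between eyes-open and eyes-closed blocks when you analyse the study. The R peak markers from the correction already give you what you need.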